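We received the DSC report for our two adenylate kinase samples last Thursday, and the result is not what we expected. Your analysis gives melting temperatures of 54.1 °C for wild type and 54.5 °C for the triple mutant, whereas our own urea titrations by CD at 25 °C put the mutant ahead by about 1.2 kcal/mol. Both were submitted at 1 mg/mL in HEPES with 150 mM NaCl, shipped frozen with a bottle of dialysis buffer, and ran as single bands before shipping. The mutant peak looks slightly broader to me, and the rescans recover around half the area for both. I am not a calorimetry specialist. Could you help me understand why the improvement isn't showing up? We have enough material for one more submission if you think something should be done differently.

Both results may be right, since urea measured stability at 25 °C and DSC probes it near 54 °C. The likely explanations, in order, are:

1. The advantage shrinks on heating. A broader peak could mean a lower unfolding enthalpy, with a lower heat capacity change also needed to explain the gain at 25 °C.
2. Aggregation masks the difference. With only half the area recovered, both melting temperatures are apparent values.
3. The urea extrapolation exaggerates the gain. Refit with a shared slope (m-value) and check that the mutant's midpoint really is higher.
4. The gain is mostly local. CD sees every helix, so stabilizing a loose one may shift the curve while barely strengthening the core. Check whether your mutations lie in flexible helices.

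Please hold your remaining sample while we compare the existing peak areas. If you can, repeat the titrations at 40 °C, where a smaller gap would support the first explanation. If the gap persists, resubmit at 0.5 mg/mL for two scan rates to test for distortion by aggregation.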